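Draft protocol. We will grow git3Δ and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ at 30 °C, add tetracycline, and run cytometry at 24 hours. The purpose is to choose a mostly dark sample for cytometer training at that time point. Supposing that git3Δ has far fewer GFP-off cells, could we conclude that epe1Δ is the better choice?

Comments. This compares endpoints in strains that may begin differently. Whenever an endpoint is interpreted as persistence, a poor start can pass for rapid loss. Indeed, although git3Δ lowers Epe1, it weakens this reporter's silencing before tetracycline, for unknown reasons, so bright cells wouldn't demonstrate failed memory.

Your question, however, is only which sample ends up darker. A bright cell is equally unsuitable whether it lost silencing or never had it, so your conclusion would stand.

1. Treat both cultures with tetracycline for 24 hours.
2. Set the off gate at the 99th percentile of GFP-negative cells.
3. Compare the final off fractions directly, and choose the strain with the higher one.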